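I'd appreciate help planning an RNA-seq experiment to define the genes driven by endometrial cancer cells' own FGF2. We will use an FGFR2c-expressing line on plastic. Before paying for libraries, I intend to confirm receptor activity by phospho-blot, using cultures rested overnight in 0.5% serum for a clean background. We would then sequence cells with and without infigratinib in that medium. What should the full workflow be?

Let the pilot choose the medium, because your gene list depends on it. Overnight starvation suppresses both FGF2 and basal receptor phosphorylation in one FGFR2c endometrial line grown this way, while leaving it responsive to added FGF2. If yours behaves similarly, you would be inhibiting a pathway that is already largely off. Reports differ from lab to lab, and some other tumor types keep their FGF loops without serum, so find out directly.

1. Seed matched cultures. Keep one group in 10% serum and move the other to 0.5% for 16 hours.

2. Divide each group among vehicle, 300 nM infigratinib, 10 ng/mL FGF2 plus vehicle, and FGF2 plus infigratinib. Add 5 µg/mL heparin sulphate to all, and lyse after 30 minutes.

3. Blot for phosphorylated and total receptor, accepting only the signal that infigratinib removes. FGF2 may add little in full serum if phosphorylation is already high.

4. Stain for FGF2 in both media, using cells given no ligand.

5. Choose 10% serum if starvation reduces basal activity, or low serum if activity and FGF2 both remain. If neither medium shows basal activity, verify the response to added FGF2, record none detected and choose another model.

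6. Test the source of any full-serum signal, which could come from an activator in the serum. Compare verified FGF2 knockdown with a non-targeting control in 10% serum, then add FGF2 back. Loss followed by recovery supports an autocrine loop. Signal that persists leaves the source unresolved, since residual FGF2, another ligand or serum could sustain it.

7. Sequence independent replicates of vehicle and inhibitor cultures in the chosen medium, using one serum lot. If the source is unresolved, describe the resulting genes as responsive to FGFR inhibition. If the loop is supported, also sequence control, knockdown and rescued cultures, and build your list from genes that change with both inhibitor and knockdown and recover with FGF2.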